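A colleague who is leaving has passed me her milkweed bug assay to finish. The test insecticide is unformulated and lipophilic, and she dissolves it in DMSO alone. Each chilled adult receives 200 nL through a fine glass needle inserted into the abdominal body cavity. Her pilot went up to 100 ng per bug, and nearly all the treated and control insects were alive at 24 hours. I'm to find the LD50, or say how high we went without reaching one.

A greasy compound doing nothing in plain solvent makes me think about delivery. When such a compound is placed on the cuticle or dried onto a leaf, it can seem inactive for lack of surfactant, and I would try 0.01% Tween-80 before raising the dose. Here, though, the needle puts the dose inside the body. There is no waxy surface to spread over or cross, so that reason for adding Tween doesn't apply. I'll keep her vehicle and extend the range in the ordinary way.

First I'll check that the injector delivers 200 nL and that the needle is clear. Then I'll make a fresh top solution. For 2,700 ng in 200 nL, I need 13.5 mg/mL, provided it dissolves fully. Threefold dilutions in DMSO will give 900, 300 and 100 ng, with the lowest overlapping her pilot. If solubility sets a lower ceiling, I'll start there and note it.

After a small range-finding run, I'll center five doses on wherever the bugs begin dying. I'll use adults of similar age and size, about ten per dose in each of three cohorts. Controls will get the same chilling, puncture and volume of DMSO. Any bug that visibly leaks its dose will be replaced at the time of injection.

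I'll hold them with seeds and water and score them at 24 hours. Control deaths need to stay under 10%, or I'll look at needle injury and solvent volume before repeating. With T as the proportion dead after treatment and C as the proportion dead among controls, corrected mortality is (T − C)/(1 − C).

If the responses span 50%, I'll fit a curve and report the LD50 with its confidence interval. If they stay below that, I'll report that it exceeds the highest dose given. Either way, I'll label the result as injected in DMSO, since it doesn't establish contact activity.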